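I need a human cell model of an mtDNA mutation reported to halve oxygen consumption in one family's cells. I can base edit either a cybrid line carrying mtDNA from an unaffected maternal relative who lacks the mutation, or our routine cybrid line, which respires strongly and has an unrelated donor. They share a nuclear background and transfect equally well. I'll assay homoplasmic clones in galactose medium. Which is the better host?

Evidence from a single maternal line can't separate a mutation from the variants that always accompany it. One of those may be essential to the defect while doing nothing in people who carry it alone.

Your relative's mtDNA should retain any such accomplice, whereas the unrelated donor's may not. The routine line could therefore respire normally after editing, and lead you to call the mutation benign. This is a risk to check, as I don't know that your allele has a partner.

Use the relative's line. Flies show how complete the dependence can be: their CoI T300I mutation is lethal at 29 °C with leucine at CoIII 109, yet leaves ATP and lifespan essentially normal with proline. Before expecting halved respiration, sequence the whole mitochondrial coding region of your culture and confirm that it matches the patient's apart from the target. Resequence the edited clones, and compare a few with unedited clones from the same line before scaling up. Choose any additional host by that same sequence comparison.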